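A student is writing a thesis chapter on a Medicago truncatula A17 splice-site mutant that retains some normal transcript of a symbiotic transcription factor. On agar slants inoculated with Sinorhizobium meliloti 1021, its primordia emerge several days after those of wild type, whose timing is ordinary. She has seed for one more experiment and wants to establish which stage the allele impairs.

**What would most people try first?** They would add replicates, which only measures the same pairing more precisely.

**What should she do instead?** She should give both genotypes 1021 or highly compatible S. medicae WSM419, simultaneously and at equal density, then follow primordia, white nodules and pink nodules. A poorer partner like 1021 can magnify a weak allele's early lag despite normal controls. Evidence is thin, so she must test her own allele.

**How should she interpret the outcome?** Shortfalls against wild type with both strains belong to the allele under her conditions. A lag that disappears with WSM419 is strain-dependent.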